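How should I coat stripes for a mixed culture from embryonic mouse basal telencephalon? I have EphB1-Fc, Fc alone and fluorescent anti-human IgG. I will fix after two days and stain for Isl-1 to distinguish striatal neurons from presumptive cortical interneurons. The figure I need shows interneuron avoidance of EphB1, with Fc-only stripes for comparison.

People often worry that striatal neurons will muddy the count, but your Isl-1 stain lets you exclude them. A more interesting question is whether one concentration can serve a mixture. A level that moves the most sensitive members can leave others looking inert, simply because they need more. Here, striatal neurons show no preference at 10 µg/mL EphB1-Fc, though they accumulate at 50.

That becomes a trap when you draw conclusions about the more demanding cells. Your figure concerns only interneuron repulsion, which is exactly what the standard dose reveals in this culture.

Use 10 µg/mL EphB1-Fc preclustered with 30 µg/mL antibody, and match the Fc control in molarity and antibody. Coat for 30 minutes at 37°C, overlay laminin and poly-L-lysine, and plate about 750 cells/mm². Then compare the densities of Isl-1-negative neurons on and off the stripes.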